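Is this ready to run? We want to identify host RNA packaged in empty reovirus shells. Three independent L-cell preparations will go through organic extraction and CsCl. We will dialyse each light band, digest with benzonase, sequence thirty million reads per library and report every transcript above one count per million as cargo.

**Best answer**

Replication is what reviewers usually query, and three independent preparations cover it.

The weak point is assigning everything in a scanty sample to the object you purified. When the real signal is small, fellow travellers loom large. In NMR of the brain pigment neuromelanin, so little dissolves that loosely attached compounds look like parts of the pigment, and a solvent blank cannot expose them.

Your shells likewise contribute little RNA, so material banding beside them will pad your list, perhaps suggesting trapped ribosomes. Cellular RNA can come through extraction, CsCl and benzonase without being in a capsid.

Before starting, pair each preparation with equally many mock-treated cells. Align the tubes, draw the mock at the light band's height and process it identically. Buffer cannot substitute. Keep your abundance filter, but also require eightfold enrichment over the mock and adjusted p below 0.01 before naming a candidate.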